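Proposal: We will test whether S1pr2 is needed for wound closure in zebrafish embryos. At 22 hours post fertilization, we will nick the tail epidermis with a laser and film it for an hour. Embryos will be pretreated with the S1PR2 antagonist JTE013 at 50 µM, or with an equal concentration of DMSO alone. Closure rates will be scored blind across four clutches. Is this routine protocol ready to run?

Review: Solvent effects on the skin are the obvious objection, and the matched DMSO group answers it. I am less comfortable that the only link between treatment and receptor is a description from mammalian pharmacology. In a new organism, a compound can hit a different family member, several, or none. Evolutionary changes in the targets or restricted entry may be responsible, although that is conjecture.

Here the likeliest error is a false negative. In zebrafish embryos, 50 µM JTE013 given from 5.5 to 24 hours fails to rescue S1pr2 overexpression. It might act with other timing or readouts, but normal healing would not show that S1pr2 is unnecessary. VPC23019 at 50 µM does appear to block S1pr2, despite its S1PR1/3 label, but along with three other receptors.

The protocol should wait until an antagonist has been chosen by rescue. Inject one-cell embryos with 20 pg of s1pr2 mRNA, and separate groups with 150–300 pg of s1pr1 or 300 pg of s1pr3a or s1pr5a. Adjust for reproducible phenotypes, apply candidates or vehicle from 5.5 to 24 hours, and compare the fractions affected. Accept a drug as selective only if it rescues the s1pr2 group alone. Add a transient s1pr2 CRISPR knockout, which must carry the claim if no drug qualifies.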